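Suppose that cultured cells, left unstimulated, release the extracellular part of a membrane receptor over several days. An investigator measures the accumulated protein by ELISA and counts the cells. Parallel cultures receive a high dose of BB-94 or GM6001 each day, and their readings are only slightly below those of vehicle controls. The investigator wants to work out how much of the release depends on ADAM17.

Let A be the ADAM17-dependent release rate per cell and B the rate from other routes. With steady, independent rates and a stable product, N cells release N × t × (A + B) in time t.

A treatment removing a fraction e of A alone then gives a fractional reduction R = e × A ÷ (A + B). A small R can mean either a small ADAM17 share or a small e.

For these drugs, e cannot be assumed to approach one. Even with daily replacement, they can spare multi-day shedding that depends on ADAM17. This behavior is unexplained and only narrowly documented, so check it using an intervention that can be verified.

1. Because suppression must last, use stable lentiviral knockdown. Because shRNAs have off-target effects, use at least two, with non-targeting, empty-vector and untransduced controls.
2. Try one infectious unit per cell, delivered with a magnet. Follow with a 48-hour wait, 48 hours in puromycin near 1.2 µg/ml as set by kill curve, and 48 hours of recovery.
3. To support a large e, demonstrate depletion on western blots as collection starts and finishes, distinguishing ADAM17 from adjacent nonspecific bands.
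4. Fix t at 72 hours in fresh medium and divide the ELISA result by N. Cellular receptor levels cannot supply this quantity. Obtain R = 1 − (knockdown ÷ non-targeting control) from at least three biological replicates and two isolates.
5. For independent support, express TIMP-1, TIMP-2 and TIMP-3 individually against empty adenovirus. A response to only TIMP-3 fits ADAM17 without uniquely identifying it. Titrate the virus and assay caspase-3, since apoptosis would distort the comparison.

It follows that reductions with both shRNAs establish dependence, though not direct cleavage. Unchanged release excludes a major share only when depletion is strong and the confidence interval excludes a meaningful R. Weak or discordant knockdowns decide nothing.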